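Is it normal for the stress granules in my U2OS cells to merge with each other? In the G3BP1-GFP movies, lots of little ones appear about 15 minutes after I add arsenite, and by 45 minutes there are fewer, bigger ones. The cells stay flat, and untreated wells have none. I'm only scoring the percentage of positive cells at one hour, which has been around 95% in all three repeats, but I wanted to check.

Yes, that's normal. Stress granules behave like liquid droplets, and in arsenite-treated U2OS cells they typically appear as many small foci that fuse into fewer, larger ones over just the period you describe.

Merging changes granule number and size, but a cell stays positive either way, so your one-hour score is unaffected. With flat cells, clean untreated wells and about 95% in all three repeats, you can carry on as you are.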